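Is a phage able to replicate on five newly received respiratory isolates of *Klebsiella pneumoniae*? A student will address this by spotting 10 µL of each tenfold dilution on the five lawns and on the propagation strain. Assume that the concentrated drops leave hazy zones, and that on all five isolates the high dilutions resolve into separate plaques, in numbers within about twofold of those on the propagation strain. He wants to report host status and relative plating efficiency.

Start with what produces each observation. A concentrated drop delivers so many particles that it can thin a lawn without productive infection. A separate plaque at high dilution starts from one infectious particle and becomes visible through successive rounds of replication.

It follows that a zone with no plaques leaves replication unproven. In clinical *K. pneumoniae*, some such pairs amplify in broth and most do not, which is why they need a liquid test. Here, however, every isolate gives plaques at nearly the reference count.

Now put that in numbers. If N plaques arise from volume V at dilution d, the apparent titre is T = N/(V × d), with V = 0.01 mL. Since the same stock goes on every lawn, its concentration cancels in the ratio:

Efficiency of plating = T(isolate)/T(propagation strain).

A rare variant would give a ratio far below one. A ratio within twofold of one means that the bulk stock replicates, regardless of haze in the stronger spots. The student should report all five as hosts, with their efficiencies, directly from the plates.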